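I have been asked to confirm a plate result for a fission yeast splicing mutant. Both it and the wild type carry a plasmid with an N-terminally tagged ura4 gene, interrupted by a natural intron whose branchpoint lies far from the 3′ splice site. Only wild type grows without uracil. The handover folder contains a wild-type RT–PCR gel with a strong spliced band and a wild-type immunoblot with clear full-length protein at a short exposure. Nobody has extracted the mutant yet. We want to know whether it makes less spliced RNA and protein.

Cells can grow on less marker product than a gel or blot needs for detection. That causes trouble when a reporter separates strains on plates because it barely splices even in wild type. Both lanes then look nearly empty, and I would need a graded intron series to find a stronger construct for the molecular work.

Here, though, wild type already gives a strong spliced band and clear protein. The long spacing might have suggested a weak reporter, but measured output is what counts. There is room to see a decrease, so I will use the same plasmid throughout.

1. I will grow three independent transformants of each strain with uracil, maintaining selection for the plasmid's other marker, and harvest them at matched density. Each culture will supply both RNA and protein.
2. I will treat the RNA with DNase and reverse transcribe equal amounts, including controls without reverse transcriptase.
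3. I will amplify across the intron, stop before the reaction plateaus, and compare spliced and unspliced bands on one gel.
4. I will blot equal amounts of protein for the tag, with a loading control and an efficiently spliced reporter as a detection control. Any truncated protein from intron-retaining RNA will also show that the reporter is expressed.
5. I will quantify spliced RNA with an exon-junction primer, after checking its specificity on plasmids with and without the intron. Another transcript from the same plasmid will be the reference. If amplification efficiency is near perfect, relative abundance is 2^(Ct of reference − Ct of spliced product).

Less spliced RNA and full-length protein in the mutant, with unspliced RNA still present, would support a splicing defect. I have no cloning to do and can start the cultures today.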